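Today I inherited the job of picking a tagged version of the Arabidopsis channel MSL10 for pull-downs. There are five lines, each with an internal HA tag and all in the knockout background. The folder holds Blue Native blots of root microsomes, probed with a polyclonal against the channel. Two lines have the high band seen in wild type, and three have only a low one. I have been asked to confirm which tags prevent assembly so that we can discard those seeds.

What do I actually know about those three? I know where the serum bound. If HA spoiled a major epitope and packing hid the remainder, I could get this picture with assembled channels on the membrane.

I will check localization and solubilization, then split each extract across paired native blots for serum and anti-HA. Wild type, the knockout and a tagged line with confirmed activity will go on both. I should optimize antibody amounts and exposures afresh, since our denaturing conditions may be too insensitive.

Would two negatives settle it? They would not, because HA could be buried too, or the complex could be scarce. I need recordings, so I will patch root protoplasts and compare stretch-activated channels with those in wild type and the knockout.

Any specific high band tells me that some complex forms. MSL10 activity without it means I keep the seeds and try mass spectrometry on that gel region. I will record impaired assembly or stability only where both antibodies show low bands alone and the recordings agree.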